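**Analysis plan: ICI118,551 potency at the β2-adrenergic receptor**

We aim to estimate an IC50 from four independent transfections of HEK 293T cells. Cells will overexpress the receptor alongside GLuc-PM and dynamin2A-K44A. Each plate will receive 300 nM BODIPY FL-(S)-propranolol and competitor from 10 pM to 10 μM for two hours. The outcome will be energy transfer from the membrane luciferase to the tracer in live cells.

**Eligible data.** Only plates incubated on ice for the whole two hours will be analyzed. In this system, room-temperature incubation makes the signal climb at low ICI118,551 concentrations, even with internalization blocked by dynamin2A-K44A. That violates the competition model, under which tracer binding can only decline. Ice restores the one-site shape.

**Measurement.** After addition of 5 μM native coelenterazine, plates will be read at 27 °C with 480/20 and 530/20 nm filters. R denotes the 530/480 ratio.

**Normalization.** Every plate will contain tracer-free wells, with mean ratio R₀, and tracer-only wells, with mean ratio R₁. The response is Y = 100 × (R − R₀)/(R₁ − R₀).

**Model.** Each transfection will be fitted separately to Y = Bottom + (100 − Bottom)/(1 + C/IC50), where C is competitor concentration. We anticipate an IC50 of about 10 nM.

**Reporting.** Because cooling changes binding kinetics and affinity, the estimate is specific to this protocol. We will report the geometric mean of the four values and its 95% confidence interval as the IC50 against 300 nM tracer after two hours on ice.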